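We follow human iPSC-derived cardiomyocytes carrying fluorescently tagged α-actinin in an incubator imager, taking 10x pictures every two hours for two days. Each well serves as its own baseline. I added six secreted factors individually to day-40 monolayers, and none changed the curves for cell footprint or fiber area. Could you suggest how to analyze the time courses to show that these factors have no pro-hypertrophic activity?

Frequent imaging cannot establish that, because these cells can multiply their natriuretic peptide transcripts without spreading. Even endothelin-1 may leave the footprint unchanged while detected fiber area shrinks by about a fifth. An endpoint proBNP stain can also miss moderate activity.

Harvest RNA after 24 serum-free hours with each factor, vehicle, endothelin-1 or 10 nM bryostatin-1, preferably from at least four differentiations. Measure NPPA and NPPB by qPCR. Claim inactivity only where both positive controls worked and neither gene's confidence interval reaches a threshold set from vehicle noise.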